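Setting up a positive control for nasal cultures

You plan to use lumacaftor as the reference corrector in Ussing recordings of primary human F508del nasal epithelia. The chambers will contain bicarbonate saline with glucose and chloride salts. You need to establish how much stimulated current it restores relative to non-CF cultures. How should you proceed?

The current you record reflects both the rescued channels and their bath. Without phosphate, as here, lumacaftor-rescued current is about 2.5- to 4-fold smaller. Non-CF current shows no detectable change, so taking a ratio should not fix this.

Switch to Krebs-Ringer supplemented with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄. Keep apical sodium, adding 10 μM amiloride on that side to block sodium channels. Stimulate both sets of cultures and measure their CFTRinh-172-sensitive currents. Set your reference range from these recordings, and list the buffer with it.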